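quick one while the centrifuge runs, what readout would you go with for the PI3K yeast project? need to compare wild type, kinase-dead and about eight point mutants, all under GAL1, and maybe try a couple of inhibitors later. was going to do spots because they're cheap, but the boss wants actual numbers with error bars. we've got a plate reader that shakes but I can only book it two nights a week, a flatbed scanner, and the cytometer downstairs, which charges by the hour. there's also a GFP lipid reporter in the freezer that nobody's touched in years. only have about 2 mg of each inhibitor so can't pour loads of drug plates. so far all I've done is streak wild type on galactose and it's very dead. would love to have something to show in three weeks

Go with 96-well growth curves in the plate reader. Two nights a week is enough, and 200 µL wells will barely dent your inhibitor stocks.

1. In week one, run empty vector, wild type and kinase-dead as a pilot, in both galactose and glucose. Pregrow in selective 2% raffinose (glucose if wild type lags there), dilute to OD600 0.05 in 2% of each sugar, and read every 15 minutes at 30°C with shaking. If your slot is under about 24 hours, induce for a few hours beforehand and start at 0.1.
2. In week two, run everything with three independent transformants each, in galactose and glucose. Fill the edge wells with medium to limit evaporation.
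3. In week three, repeat to reach three separate runs. Plot area under the curve relative to empty vector, with error bars across runs, and blot any mutants that grow well to check they're expressed.

Since wild type is so dead, stronger mutants may all flatline together, as even residual activity can stop growth at full induction. If so, check whether the glucose wells separate them. GAL1 leak can be enough for a very potent enzyme, though it may not be for PI3K. Otherwise, try lower galactose in raffinose, or a shorter induction followed by colony counts on glucose.

For inhibitors, measure growth rescue across threefold dilutions from about 100 µM, keeping DMSO constant at 1% or less. Yeast pump out many drugs, so a pdr5Δ strain may help.

If bookings fall through, quantify scanned spots in ImageJ. I'd skip the cytometer and save the reporter for later microscopy.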